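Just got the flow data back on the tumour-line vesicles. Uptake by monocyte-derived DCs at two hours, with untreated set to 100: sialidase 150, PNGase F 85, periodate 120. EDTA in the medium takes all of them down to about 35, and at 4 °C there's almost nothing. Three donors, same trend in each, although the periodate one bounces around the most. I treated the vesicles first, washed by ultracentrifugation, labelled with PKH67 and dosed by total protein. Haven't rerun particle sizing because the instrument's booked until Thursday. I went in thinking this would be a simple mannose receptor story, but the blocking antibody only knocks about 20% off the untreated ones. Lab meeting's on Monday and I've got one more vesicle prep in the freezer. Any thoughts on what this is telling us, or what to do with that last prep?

This looks like active, largely cation-dependent uptake that sialic acid restrains, with mannose receptor playing a minor part. My best bet for the sialidase boost is exposed Gal/GalNAc engaging MGL, although reduced negative charge or lost Siglec inhibition would also fit. EDTA affects integrins too, so it doesn't prove a C-type lectin. I wouldn't lean on the variable periodate result, or on PNGase F, which often digests intact vesicles poorly. A rise after periodate still fits lectin uptake, since oxidation is partial and may leave resistant inner Gal/GalNAc more accessible to MGL. That's unproven, so check it with anti-MGL on a later prep.

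The main catch is dosing, since treatment could change aggregation or dye per microgram of protein. I'd keep the last prep frozen until you can size it on Thursday, then do this:

- Label before splitting into mock and sialidase arms, clean up by size exclusion, and process a dye-only control, because PKH67 forms particles itself.
- Dose by particle number, check fluorescence per particle, and confirm desialylation with PNA.
- Test both arms with anti-MGL, anti-DC-SIGN and isotype (10 to 20 µg/mL, 30 minutes beforehand), plus EDTA. If material is tight, prioritise anti-MGL and isotype across all three donors.

If MGL blockade removes just the boost, desialylation has opened a new route. If the boost disappears with matched dosing, it was probably technical, and if it survives both, look at charge or Siglecs.

For Monday, show individual donors and call it "EDTA-sensitive uptake, enhanced by sialidase, sizing pending."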